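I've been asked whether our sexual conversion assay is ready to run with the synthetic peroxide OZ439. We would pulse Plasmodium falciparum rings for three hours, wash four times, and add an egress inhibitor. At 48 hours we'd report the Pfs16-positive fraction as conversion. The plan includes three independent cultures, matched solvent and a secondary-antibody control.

What bothers me is that we would announce a developmental outcome having watched only its beginning. Cells that start and then fail get counted with those that finish. I remember this from pooled editing of essential bacterial genes, where harmful variants are still present soon after recovery, probably cushioned by surplus enzyme capacity. They pass as harmless until further growth removes them.

Our stain is that early census, and growing into a gametocyte is the test still to come. We could end up accusing OZ439 of promoting conversion when it only promotes Pfs16. Neither control would object, since the protein would really be there.

With dihydroartemisinin, treated rings can yield more Pfs16-positive cells in that cycle and no detectably greater number of gametocytes. The evidence is slight and the reason unsettled, so for another peroxide I can only suspect it.

I'll ask for an addition before we start. Part of each culture should receive N-acetylglucosamine after washout, with no egress inhibitor. We'll measure each arm's parasitaemia on day 1 and count plainly D-shaped or elongated gametocytes on day 4, with a later smear for stragglers. Percentage conversion will be 100 × day-4 gametocytaemia / day-1 parasitaemia. If only the stain goes up, I'll write that increased conversion is unconfirmed.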